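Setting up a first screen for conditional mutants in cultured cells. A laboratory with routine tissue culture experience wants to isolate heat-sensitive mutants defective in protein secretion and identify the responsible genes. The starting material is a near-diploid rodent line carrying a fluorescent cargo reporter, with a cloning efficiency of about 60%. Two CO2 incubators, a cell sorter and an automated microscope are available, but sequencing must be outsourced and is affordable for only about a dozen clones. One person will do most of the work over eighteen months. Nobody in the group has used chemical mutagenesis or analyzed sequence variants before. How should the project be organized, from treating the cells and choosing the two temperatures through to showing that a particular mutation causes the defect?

I would use EMS, sort for reversible cargo retention and prove causation by rescue and editing.

Spend three months on the assay. Start with 33 and 39.5 °C, confirming that a freshly subcloned parent grows and secretes at both. Set sorting gates with brefeldin A. Titrate EMS at roughly 100 to 600 µg/ml for 16 hours, aiming for 30 to 50% survival. It is a volatile carcinogen, so use a ducted hood and inactivate waste in alkaline thiosulfate.

In months four to nine, mutagenize six independent pools of several million cells and allow a week's recovery at 33 °C. Shift for four to eight hours, sort the brightest 0.5 to 1% and regrow cool. Repeat twice, including a sort for normal fluorescence at 33 °C to remove constitutively bright cells. Clone, image at both temperatures and freeze immediately.

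By month twelve, confirm hits with a second secreted protein and use fusions to test recessiveness and assign complementation groups. Sequence the parent and eleven mutants, buying variant analysis too. Favor groups with members from separate pools, since independent hits in one gene are your strongest clue. Retain nulls and compound heterozygotes alongside homozygous substitutions. Rank genes by their fit to where the cargo stalls, even if they are dispensable at 37 °C, since a mutant may lack a protein needed only when hot.

Reserve the last six months for two or three genes. Rescue secretion with wild-type cDNA, then correct the mutation and recreate it in the parent, recovering clones at 33 °C.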